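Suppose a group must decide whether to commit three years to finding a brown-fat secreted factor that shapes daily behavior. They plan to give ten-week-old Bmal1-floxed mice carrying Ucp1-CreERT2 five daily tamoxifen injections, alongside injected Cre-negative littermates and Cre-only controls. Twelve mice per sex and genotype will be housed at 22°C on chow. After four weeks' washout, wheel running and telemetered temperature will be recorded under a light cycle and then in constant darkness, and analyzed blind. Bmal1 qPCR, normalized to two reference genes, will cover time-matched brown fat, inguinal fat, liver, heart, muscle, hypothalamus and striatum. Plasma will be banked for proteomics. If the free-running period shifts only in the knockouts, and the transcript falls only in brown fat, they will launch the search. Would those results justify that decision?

Let's imagine that three years pass without a factor turning up, and ask what could have fooled us. Tamoxifen and Cre toxicity are poor candidates, because the injected littermates and Cre-only mice cover them, and four weeks allows acute effects to fade. Adult induction also avoids deletion caused by transient Ucp1 expression during development.

The weaker link is the claim that deletion occurs only in brown fat. Free-running period is set mainly by the suprachiasmatic nucleus, which makes up a tiny share of a dissected hypothalamus. Tamoxifen enters the brain, and we cannot assume that a Ucp1 transgene is silent in every adult neuron. If it deleted Bmal1 in some clock neurons, or in cells projecting to them, the period could move while bulk transcript fell by perhaps one percent, as a rough illustration. Our qPCR would miss that, however well normalized. Cre-only mice would also look normal, since they have no floxed gene to lose. We would get exactly the hoped-for results from a neural cause.

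Even a deletion truly confined to fat would not establish secretion. At 22°C mice rely on brown fat for heat, so disturbing it could alter running, which itself feeds back on period. Telemetry helps, but normal core temperature can conceal compensation. Brown fat also signals through sensory nerves. Plasma proteomics would probably show differences under any of these explanations, so it cannot choose among them.

I am fairly confident that these results alone would leave too much risk for a three-year commitment, although neural deletion is only a possibility. We should run the experiment and add two checks before launching. First, we should map recombination cell by cell through the brain with a sensitive Cre reporter under the same tamoxifen schedule, staining for BMAL1 in the suprachiasmatic nucleus and any labeled regions. Second, if that is clean, we should seek evidence of transfer, such as knockout and control plasma differently affecting the period of cultured suprachiasmatic slices.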